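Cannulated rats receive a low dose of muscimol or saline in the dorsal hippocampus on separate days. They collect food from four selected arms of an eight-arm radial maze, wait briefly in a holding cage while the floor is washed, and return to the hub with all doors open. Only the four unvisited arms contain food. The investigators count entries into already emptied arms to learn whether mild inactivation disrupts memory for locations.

Suppose a rat recognizes a visited location with probability p and, failing that, recognizes the physical arm with probability q. In this simple model, its chance of recognizing neither is (1 − p)(1 − q).

If inactivation lowers p by d and leaves q alone, failures rise by only d(1 − q). Good arm recognition therefore hides most of the loss. Washing cannot be assumed to bring q to zero, since chips, joints and textures remain.

To expose the loss, separate arms from places. While the rat is in the holding cage, rotate the symmetrical maze by an unpredictable multiple of 45°, balancing turns so that physical arm identity does not predict food. Bait the four unvisited room locations, return the rat to the hub facing its usual room direction, and score by room location. Vary the angle, because a constant one leaves a learnable rule.

Give at least four drug-free rotation sessions, and confirm performance well above chance. Then counterbalance muscimol and saline across stationary and rotated sessions with equal delays. The benefit in this design is reasoned rather than established, so check the drug-by-task interaction, remembering that rotation may also add difficulty.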